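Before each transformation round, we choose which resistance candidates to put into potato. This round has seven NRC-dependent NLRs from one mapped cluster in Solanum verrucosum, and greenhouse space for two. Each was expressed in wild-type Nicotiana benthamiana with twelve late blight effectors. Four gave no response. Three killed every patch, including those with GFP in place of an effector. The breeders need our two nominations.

Three candidates killed the GFP patches, so their effector responses are still unread. They may be activating N. benthamiana's own helpers, and discarding them could lose the real resistance gene. Lowering expression may not help.

1. Express each alone in wild type and nrc2/3/4. Survival only in the knockout implicates the resident helpers, which must then be removed.
2. In the knockout, try 35S-driven S. verrucosum NRCs with and without each sensor. Donor origin guarantees nothing, so select a helper that stays quiet yet supports a known sensor and effector.
3. Rescreen in the knockout, co-delivering sensor, selected helper and one effector. Begin at OD600 0.2 and read on day three.
4. Run sensor plus helper as the negative control and the known pair plus helper as the positive. Hits should vanish with an unrelated sensor.
5. Nominate candidates showing effector-dependent death, then infect the stable transformants, because recognition does not prove protection.

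Nobody knows how common this mismatch is, so check each candidate separately.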